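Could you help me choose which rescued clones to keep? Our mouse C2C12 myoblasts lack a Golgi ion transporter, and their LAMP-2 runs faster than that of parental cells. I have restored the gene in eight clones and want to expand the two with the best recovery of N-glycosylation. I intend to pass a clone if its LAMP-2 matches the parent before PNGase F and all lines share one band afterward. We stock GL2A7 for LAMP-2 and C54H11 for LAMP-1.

Your second criterion needs a different LAMP-2 antibody. GL2A7 should be expected to lose its signal after PNGase F, so parent, knockout and clones could all give empty lanes, and even a perfect rescue would fail your test. This behavior is thinly documented and has not been consistent across labs, so the plan includes a pilot.

1. Order an antibody with demonstrated binding to deglycosylated mouse LAMP-2. Look first at those against the sugar-free cytoplasmic tail, and match the isoform to your myoblasts. Freeze all eight clones while you wait.
2. Pilot it on parental lysate. Prepare a digest and a mock with the same denaturation and incubation, omitting only the enzyme from the mock.
3. Keep the lower part of the membrane. Multiplying the mature residue count by 0.11 kDa, with some allowance for O-glycans, puts the product around 40-50 kDa.
4. Probe replicate lanes with the new antibody, GL2A7 and C54H11. Strong, shifted LAMP-1 shows that the enzyme worked. If GL2A7 detects only the mock while the new antibody finds the smaller product, you have confirmed loss of recognition. If the mock signal is missing as well, resolve handling or proteolysis first.
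5. Screen the parent, knockout and clones as mock and digest pairs, using the antibody that passed. Parent and knockout should differ in the mocks and converge in the digests if N-glycosylation explains the defect. Never score shared blankness as convergence or as complete digestion.
6. Expand the two clones whose undigested bands most resemble the parent's and whose digested bands visibly align with it. Agreement from LAMP-1 strengthens the choice.

If ordering is impossible, GL2A7 can still rank the undigested samples by mobility. You could add Endo H, which has not been reported to abolish its signal. A clone that shifts more than the parent probably still has incomplete Golgi processing, but this will not establish a common core mass.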